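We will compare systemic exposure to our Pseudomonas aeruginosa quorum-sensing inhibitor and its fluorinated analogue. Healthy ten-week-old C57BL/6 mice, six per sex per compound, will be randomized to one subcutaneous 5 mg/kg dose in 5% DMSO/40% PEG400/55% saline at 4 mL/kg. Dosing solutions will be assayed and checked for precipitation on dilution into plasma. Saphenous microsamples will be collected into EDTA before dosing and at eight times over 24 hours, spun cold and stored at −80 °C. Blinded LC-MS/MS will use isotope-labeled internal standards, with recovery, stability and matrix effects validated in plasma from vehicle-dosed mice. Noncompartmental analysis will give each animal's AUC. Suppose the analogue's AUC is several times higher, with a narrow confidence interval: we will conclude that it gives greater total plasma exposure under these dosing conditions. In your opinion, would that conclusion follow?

The claim concerns total plasma exposure after one particular dose, so we need to ask what could separate the measured AUCs without separating the real ones.

We can start with the sample tube. Plasma assays assume that the analyte survives collection, and mouse plasma is rich in hydrolytic enzymes. If these inhibitors contain a lactone or ester, as some quorum-sensing compounds do, the parent could decay faster after sampling and flatter the analogue. However, EDTA suppresses the calcium-dependent lactonases, the samples are spun cold, and stability is validated in mouse plasma, which should also expose any remaining esterase activity.

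Next comes the vehicle. Circulating PEG400 can suppress electrospray ionization, and two compounds with different retention times could suffer unequally. Validation in blank plasma would miss that, but we are using plasma from vehicle-dosed mice, together with isotope-labeled standards that should track the suppression. That leaves little room for a severalfold artifact.

Then we have the injection site, where a cosolvent formulation can precipitate and release drug slowly. The dilution check lowers that risk without perfectly mimicking subcutaneous tissue. Even so, poorer absorption would be a real cause of lower exposure under these conditions. Likewise, fluorination might increase protein binding and raise total concentrations without raising free drug. That would undermine a claim about efficacy, but we are making no such claim.

Finally, eight time points could miss a sharp peak or leave a long tail. With sensible spacing, the resulting error is unlikely to be severalfold, and the individual curves will show whether substantial area lies beyond 24 hours. Nine microsamples of roughly 15 microliters each also amount to a modest blood loss, shared by both groups.

I am fairly confident that the conclusion would follow, and we should go ahead as planned. The remaining risk of a misleading result is low, because the plausible measurement artifacts are controlled and the wording claims only greater total plasma exposure under these dosing conditions.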